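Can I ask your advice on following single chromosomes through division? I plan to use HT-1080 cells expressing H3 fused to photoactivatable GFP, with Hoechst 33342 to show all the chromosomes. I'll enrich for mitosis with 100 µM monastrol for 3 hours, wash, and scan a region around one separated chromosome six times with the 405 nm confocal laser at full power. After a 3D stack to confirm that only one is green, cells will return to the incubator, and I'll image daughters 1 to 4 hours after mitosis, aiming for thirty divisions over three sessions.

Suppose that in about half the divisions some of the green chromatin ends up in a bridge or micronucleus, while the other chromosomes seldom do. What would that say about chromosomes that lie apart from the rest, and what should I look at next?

The difficulty is that the chromosome you follow is also the only one you irradiate heavily. Hoechst absorbs enough at 405 nm to sensitise DNA, and repeated full-power scanning of stained chromatin is a standard way to make DNA breaks. Mitotic cells repair these poorly, so acentric fragments can become micronuclei, and damaged chromatin can form bridges. Monastrol washout causes lagging chromosomes, and a separated one might be especially prone to that, but bridges fit damage better than simple misattachment. The other chromosomes are no control, because they escaped the dose.

So the result would not yet tell you that lying apart makes a chromosome missegregate, since the labelling could produce it. Next, give a chromosome within the main group the identical scans and follow its fate, and stain for γH2AX after activation. Then replace Hoechst with H2B-mCherry, use the lowest activation dose that works, and repeat both positions. Only an excess of errors in separated chromosomes, under conditions that leave no local damage signal, would implicate position.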